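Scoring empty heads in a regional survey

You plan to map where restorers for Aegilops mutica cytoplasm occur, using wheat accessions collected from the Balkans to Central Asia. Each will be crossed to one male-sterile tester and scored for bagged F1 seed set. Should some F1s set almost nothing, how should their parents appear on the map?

Most people would confirm F1 fertility in normal cytoplasm and then plot an absence, but that check cannot exclude a restorer. In Aegilops kotschyi cytoplasm, some almost sterile F1s give normally restored backcross plants at the same restorer dose. The F1 background could be hiding a normal allele, or a weak one could need a mostly tester background. See whether mutica does this too by backcrossing to the maintainer and scoring ample bagged progeny against single-copy restorer, sterile and normal-cytoplasm controls. Plot recovered accessions as carriers, and hold the rest for further backcrosses and a second tester.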